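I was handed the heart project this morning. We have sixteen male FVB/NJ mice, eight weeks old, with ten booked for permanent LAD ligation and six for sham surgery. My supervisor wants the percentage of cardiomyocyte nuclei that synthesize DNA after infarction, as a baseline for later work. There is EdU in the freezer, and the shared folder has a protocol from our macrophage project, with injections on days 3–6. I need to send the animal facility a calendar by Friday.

My biggest decision is when to inject. EdU is available only briefly after each dose, so I will see only what replicates on those days. The macrophage calendar follows early inflammation, whereas cardiomyocyte DNA synthesis in this model peaks around days 12–15. Borrowing it would give me a tenth of the peak or less, and I might report that nothing happens.

I will therefore request 200 µg EdU intraperitoneally each day on days 12–15, with harvest on day 17. The evidence for those exact dates is thin. If we change strain, sex, age or injury, or add a treatment, I will first pilot staggered four-day windows over three weeks, holding the dose and the delay to harvest fixed.

From each heart I need five sections, 500 µm apart, starting at the ligature. I will run a Tnnt2 intronic RNAscope probe, ideally with 20 probe pairs, and then develop the EdU. Our troponin antibody stains cytoplasm, which could lead me to assign a labeled interstitial nucleus to the muscle cell beside it.

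My score is 100 × double-positive nuclei / all probe-positive nuclei, kept separate by zone. I must include the surviving myocytes inside the infarct, where I expect about 2%, against only about 0.5% in the border.

That means a lot of counting. Relative error is about 1/√k for k positives, so 20% takes 25 positives, or roughly 5,500 border and 1,300 infarct nuclei. My replicates are still the mice.

Shams and remote muscle should be nearly blank, and labeled interstitial cells will tell me the EdU arrived. If they are labeled and the myocytes are not, I will question my dates first.

Finally, I cannot call any of this division. I will co-stain for phospho-histone H3 and look for condensed chromosomes, expecting few or none, since scattered foci may mean only late G2.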